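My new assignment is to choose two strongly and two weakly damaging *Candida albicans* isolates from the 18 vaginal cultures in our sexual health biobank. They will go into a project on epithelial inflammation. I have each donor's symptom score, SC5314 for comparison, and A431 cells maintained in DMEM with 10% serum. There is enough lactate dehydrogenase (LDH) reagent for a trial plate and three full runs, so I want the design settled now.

Most people would simply drop the serum and add yeasts in DMEM. That could cost me all my reagent for nothing. Vaginal isolates generally fail to develop proper hyphae in that medium, and without hyphae and candidalysin there is little injury to measure. SC5314, being exceptionally filamentous, would still make each plate look valid. Putting serum back would add LDH of its own and clump the fungus.

So the fungus decides the medium, and I will use RPMI-1640. Confluent cells get an overnight serum starvation in it, followed by 24 hours of infection in the serum-free, phenol red-free version, at 500 yeasts per 5 × 10⁴ cells. My score will be 100 × (isolate − uninfected)/(SC5314 − uninfected), calculated within each plate, and I anticipate mostly 10–30%.

That dose has not been shown to be the best, so the trial plate must show hyphae, sound uninfected monolayers and isolate signals above background. The three independent runs will then determine my four choices. Symptom scores predict damage too poorly to guide them.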